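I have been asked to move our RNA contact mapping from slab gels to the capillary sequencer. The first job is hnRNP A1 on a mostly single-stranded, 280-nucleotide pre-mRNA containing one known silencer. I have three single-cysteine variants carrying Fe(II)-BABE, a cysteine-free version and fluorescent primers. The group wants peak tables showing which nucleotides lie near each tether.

My first instinct is to mix pure protein with pure RNA. But A1 tolerates many sequences, so it could cut all along a bare transcript, and a better detector would only record that background more precisely.

I'll therefore try 9% splicing-competent nuclear extract, with 1 mM ATP and 20 mM creatine phosphate. Its proteins probably cover the weak sites, which can more than repay the radicals lost to scavenging. A dose that saturates naked RNA may then fall short, so 0.1 µM RNA gets 0.9 or 1.2 µM conjugate.

After 30–45 minutes at 30°C, I'll chill the tubes and cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂, then quench, recover the RNA and extend the primers. I'll scale traces to invariant peaks and divide by mock-conjugated cysteine-free protein in the same extract. Ratios of 2 or more count as strong.

Support for this is only qualitative, so I'll also inject extract-free reactions and adopt whichever condition reproducibly gives higher ratios.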